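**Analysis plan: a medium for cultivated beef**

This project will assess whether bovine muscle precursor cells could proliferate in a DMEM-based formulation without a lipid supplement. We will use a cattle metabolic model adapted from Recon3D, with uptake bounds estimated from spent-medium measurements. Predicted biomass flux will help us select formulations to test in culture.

Default settings could falsely support a formulation, while zero growth could falsely condemn it. In human Recon3D 3.01, a triglyceride source masks a missing route to the generic Rtotal acyl groups.

We will therefore first maximise biomass without expression limits, with sinks and demands closed and only medium components and oxygen available. Growth means that no patch is needed. Otherwise, we will briefly open the triglyceride source alone. Continued failure will send us looking for another absent nutrient or blocked precursor.

If triglyceride rescues growth, we will shut the source again and try adding 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA, in assumed equal proportions, with reversible conversions among Rtotal, Rtotal2 and Rtotal3. Every donor, including the chosen octadecadienoyl isomer, must be producible, and no ATP or carbon may appear with all uptake closed.

If the model still fails, we will trace the fault before judging any formulation. If it grows and passes these checks, the unsupplemented formulation will go forward to culture testing.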